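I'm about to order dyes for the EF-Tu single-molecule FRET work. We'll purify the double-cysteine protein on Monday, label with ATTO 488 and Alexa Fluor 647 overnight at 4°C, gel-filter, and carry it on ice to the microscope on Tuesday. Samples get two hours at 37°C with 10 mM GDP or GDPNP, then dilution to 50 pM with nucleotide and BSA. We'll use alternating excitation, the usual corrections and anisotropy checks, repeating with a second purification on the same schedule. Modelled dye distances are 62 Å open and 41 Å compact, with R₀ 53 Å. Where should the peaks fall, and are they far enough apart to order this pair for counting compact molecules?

With R₀ at 53 Å, the transfer efficiency is 1/[1 + (r/R₀)⁶]. At 62 Å the sixth-power term is about 2.56, giving 0.28, and at 41 Å it is about 0.21, giving 0.82. The predicted separation is therefore 0.54, with the two distances on either side of R₀.

For bursts of about 50 photons, shot noise gives each peak a standard deviation near 0.06. Even if real widths reach 0.10, the centres lie more than five standard deviations apart. Moving each distance 3 Å towards the other gives about 0.34 and 0.75, which remain readily distinguishable, so modest modelling errors are tolerable.

The Förster calculation assumes freely rotating dyes with known photophysics. Attachment to a protein can undermine this, but the anisotropy checks and usual corrections address those departures. Alternating excitation separates donor-only molecules from the open population, and random labelling of the two cysteines should cause only modest broadening relative to this gap.

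Affinities and stability familiar from concentrated samples also have to hold at 50 pM. EF-Tu is a monomer, so there is no oligomer to dissociate. Nucleotide remains in the diluent, preventing dilution from emptying the binding site, and BSA limits surface losses. Two hours at 37°C with a large nucleotide excess allows ample time for exchange of the co-purified GDP. Fresh protein kept cold overnight has little opportunity to age, and the second purification tests reproducibility.

The modelled distances describe particular conformations, and GDPNP need not hold every molecule in the compact one in solution. A small high-efficiency population would therefore not imply a poor dye choice, since that occupancy is what the experiment measures. Interconversion faster than a burst would produce intermediate values, but it would do so with any pair, and widely separated endpoints make it easier to recognise.

Open molecules should appear near 0.28 and compact molecules near 0.82, which is ample separation for counting. ATTO 488 and Alexa Fluor 647 can be ordered as planned.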